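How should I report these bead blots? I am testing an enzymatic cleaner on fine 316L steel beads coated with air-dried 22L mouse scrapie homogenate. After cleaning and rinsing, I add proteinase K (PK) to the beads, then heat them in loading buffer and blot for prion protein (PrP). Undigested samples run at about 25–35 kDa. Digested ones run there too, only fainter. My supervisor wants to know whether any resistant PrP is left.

PrP that is dried onto steel and digested there can survive without the 6–8 kDa drop seen in homogenate. Insisting on that drop risks a false negative. Your bands may be resistant PrP, and the deciding test is whether the same digestion clears uninfected beads.

1. Coat beads with infected or uninfected homogenate, drying and washing both identically.
2. Set up each bead type and each free homogenate with and without PK.
3. Begin with 25 µg/mL PK for 30 minutes at 37°C, shaking so the beads stay suspended.
4. Add reducing sample buffer straight into the digest to keep any released fragments. Heat for 10 minutes at 95°C and load supernatant from equal amounts of beads. Handle it as infectious.
5. Use an antibody to the PrP core and examine both the full-length and truncated regions.

Now read the controls. Both bead types must show PrP without PK, with enough on the uninfected beads for its loss to mean something. PK must clear those beads and the uninfected homogenate, while infected homogenate must give its core at about 19–30 kDa. If uninfected beads retain bands, titrate PK until they vanish.

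When all that holds, report PrP remaining on infected beads as resistant, wherever it runs. Expect some fading, but impose no fixed ratio. Compare your cleaner with water and sodium hydroxide treatments, counting unshifted survivors as contamination.

Confirm activity by putting beads directly into a real-time quaking-induced conversion assay. Use the largest load that keeps uninfected controls negative; about 750 µg per well is a reasonable start for beads under 20 µm. Claiming loss of infectivity takes a bioassay, even after a blank blot.

The evidence for unshifted survival is qualitative and limited to one strain, antibody and digestion condition, so check what your water-treated beads do. An N-terminal antibody can test whether the survivor is really full-length.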